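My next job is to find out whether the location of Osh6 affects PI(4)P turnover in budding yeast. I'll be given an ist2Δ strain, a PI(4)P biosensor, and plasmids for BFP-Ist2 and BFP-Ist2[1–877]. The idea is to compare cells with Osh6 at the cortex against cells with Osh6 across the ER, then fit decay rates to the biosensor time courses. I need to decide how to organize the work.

Before any time course, I must image the truncation next to full-length Ist2, using several transformants and an ER marker. My whole comparison assumes that it spreads through the ER, yet BFP-Ist2[1–877] mislocalizes and looks aggregated in this background. Experience with it is mixed across labs, so my own cells have to settle the matter. Otherwise I might fit a perfectly good decay curve to cells that are simply short of working Ist2.

I want to see smooth ER signal, nuclear ring included. If I get that, I'll check by blot that the protein is whole and confirm that Osh6 joins it, with Δ736–743 as my nonbinding control.

I'll also make a CAAX-ended version, since that anchor restores normal localization. It can't be my relocation strain, because it puts the tail back on the plasma membrane.

If I see clumps, weak signal or the wrong compartment, I'll start by changing the tag or endpoint, or grafting residues 704–761 onto another ER protein. Those ideas are untried, so each goes through the same imaging. I'll collect PI(4)P rates with whichever construct passes.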